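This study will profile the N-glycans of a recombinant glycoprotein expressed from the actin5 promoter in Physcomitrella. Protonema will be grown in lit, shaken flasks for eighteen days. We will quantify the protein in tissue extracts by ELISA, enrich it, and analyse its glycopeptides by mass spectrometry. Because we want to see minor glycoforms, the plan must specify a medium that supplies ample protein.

Most people would first add 1% glucose or sucrose to get more tissue. In at least one actin5 moss line, however, either sugar costs most of the measurable product by two to three weeks in the light, and glucose adds no detectable growth. A similar loss here could put minor glycoforms below detection. The auxin NAA raises that line's product per gram about fivefold at one week. We will therefore use sugar-free Knop ME, try 10 µM NAA beside untreated flasks, assay on days 7 and 18, and profile the harvest containing the most product.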